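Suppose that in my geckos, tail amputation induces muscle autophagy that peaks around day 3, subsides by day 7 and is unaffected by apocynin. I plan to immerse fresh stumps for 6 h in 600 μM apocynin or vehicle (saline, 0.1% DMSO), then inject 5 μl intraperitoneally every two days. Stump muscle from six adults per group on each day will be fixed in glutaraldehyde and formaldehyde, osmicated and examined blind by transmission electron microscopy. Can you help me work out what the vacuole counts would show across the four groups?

Glutaraldehyde and formaldehyde fix the muscle's structure, and osmium preserves and stains its membranes. Autophagosomes then appear as double-membraned profiles enclosing cytoplasm or mitochondria, and autolysosomes as single-membraned profiles with degraded contents. Counting them per unit fibre area gives a snapshot of how many were present at fixation.

DMSO can disturb cells at percent concentrations, but could it produce vacuoles here? The soak is only 0.1%, and each injection delivers about 5 nanolitres of DMSO to a whole gecko, far too little to matter. With the same vehicle in both arms, it would not create a treatment difference either.

You should therefore see two high groups and two low ones. On day 3, vehicle and apocynin animals will both have plentiful vacuoles, in similar numbers. By day 7, both will have fallen by about the same amount. Average the fields within each gecko, so that n is six, and analyse by day and treatment. Expect a day effect, with no apocynin effect or interaction beyond sampling scatter.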